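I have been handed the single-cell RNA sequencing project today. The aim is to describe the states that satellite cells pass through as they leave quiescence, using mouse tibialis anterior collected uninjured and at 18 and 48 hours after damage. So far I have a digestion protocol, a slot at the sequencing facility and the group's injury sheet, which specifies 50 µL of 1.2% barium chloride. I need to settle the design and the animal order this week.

I can only sequence cells that survive the injection. With 50 µL, most will be gone by 18 hours and the remainder will divide late, so my trajectory could present that delay as normal activation. The sheet may work well for regeneration, but the volume effect fades by about day four, so that is no reassurance.

I will change it to 10 µL of 1.2% solution, delivered lengthwise by microsyringe under anaesthesia with analgesia. Even then I should expect to lose about half the cells.

Before making libraries, I will pilot both time points and divide cells per injured muscle by cells per uninjured muscle. Pax7 sections will help distinguish real loss from poor digestion. I will cut several levels, because missed patches would contribute resting cells that could pass for a slow-responding cluster. If I find patches, I will fix needle placement first.

Muscles per library will equal the cells needed for loading divided by my low-end pilot yield. Since 10 µL is not an established optimum, the main order waits for that pilot.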